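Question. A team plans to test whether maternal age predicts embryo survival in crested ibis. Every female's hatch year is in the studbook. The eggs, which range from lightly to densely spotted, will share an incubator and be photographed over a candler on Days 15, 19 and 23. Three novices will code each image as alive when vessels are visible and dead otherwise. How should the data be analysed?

Model answer. Uncertain ages often weaken such work, but the studbook removes that problem.

The outcome variable, however, combines two events: a structure must exist, and an observer must detect it through an overlying layer. When detection fails, a model attributes the failure to biology, and when detection varies among groups, it can manufacture an effect.

Spotting and image quality probably mask vessels, so survival will tend to be underestimated, particularly on Day 23, when they are regressing naturally. If spotting happens to vary with maternal age, a difference in shells could be reported as a difference in survival.

The images should therefore be coded by the air-cell boundary, photographed from the blunt end. A sharp boundary suggests life regardless of vessels, a blurred one suggests death or infertility, and poor images are missing data. Additional photographs on Days 4–6 allow eggs without a growing, distinctly edged shadow to be excluded as probably infertile.

Because this cue has not been tested in isolation, a blind pilot should establish each scorer's success on known living and known dead embryos, and kappa between scorers. If that is satisfactory, the team should fit a logistic regression on maternal age, accounting for incubation day, mother, scorer and repeated photographs of each egg, with the boundary score as the outcome.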